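A marker that can move tells you where it ended up, which may not be where it began. Human natural killer cells grown with activated T cells collect the T cell protein CD3 on contact. Anyone who excludes CD3-bearing cells then throws away real killer cells. Dyeing the killer cells before mixing solves this, because you decide who gets the label.

Now take that to a neuronal culture.

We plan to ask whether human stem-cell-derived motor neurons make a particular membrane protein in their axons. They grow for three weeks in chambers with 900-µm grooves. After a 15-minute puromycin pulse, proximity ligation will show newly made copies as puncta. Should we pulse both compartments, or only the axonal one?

Here too we would infer origin from location while two partners remain connected. The cell body is our T cell, a rich source, and the axon is the possible recipient. Anything received would inflate apparent local synthesis.

In rat cortical neurons, puromycin given only to cell bodies can yield axonal puncta across 750 µm in 15 minutes, by an unknown route. For our motor neurons that is a suspicion, but neither distance nor brevity dismisses it.

So pulse only the axons, keeping their fluid level lower, and fix immediately. Check that the cell bodies stay blank and that axonal puncta exceed an inhibitor-pretreated background. Then pulse only the somatic side of sister chambers, with that side lower, and count what appears in axons.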